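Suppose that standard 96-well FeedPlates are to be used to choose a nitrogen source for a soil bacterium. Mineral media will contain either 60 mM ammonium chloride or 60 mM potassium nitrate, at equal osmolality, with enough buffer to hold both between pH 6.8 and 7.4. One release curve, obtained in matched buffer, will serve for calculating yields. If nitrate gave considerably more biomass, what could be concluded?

The two sources push pH in opposite directions, but the buffering takes care of that. What remains is the assumption that a supply stays fixed while its surroundings are varied. When a treatment acts on the delivery device as well as on the organism, an experiment with one apparent variable has two.

Here the nitrogen source also sets the carbon feed. Ammonium above about 20 mM roughly halves the measurable glucose from the standard matrix, possibly through reaction with ammonia, whereas potassium nitrate causes no reduction. The shared curve would overstate the ammonium wells' feed about twofold, and nitrate could win merely by coming with more glucose.

No nitrogen preference could therefore be claimed. Calibrate the plate in each medium without cells, using three wells per time point and correcting for evaporation. For a comparison at nearly equal feeds, use the high-release silicone that is almost unaffected by ammonium, and establish its own rate and initial burst in both media.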